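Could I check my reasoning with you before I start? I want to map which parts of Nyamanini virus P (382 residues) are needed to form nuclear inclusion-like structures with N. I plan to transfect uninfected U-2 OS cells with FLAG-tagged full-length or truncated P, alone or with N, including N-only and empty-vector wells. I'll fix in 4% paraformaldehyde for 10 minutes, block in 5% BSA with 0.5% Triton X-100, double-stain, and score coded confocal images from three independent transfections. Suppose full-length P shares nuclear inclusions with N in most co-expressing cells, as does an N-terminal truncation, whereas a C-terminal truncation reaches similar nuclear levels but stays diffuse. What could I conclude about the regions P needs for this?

Deletion mapping works by comparing proteins that differ only in the piece removed, so a loss of function is informative when the shortened protein is still made and reaches the right compartment. Your C-terminal truncation passes that test because its nuclear levels are similar.

Could FLAG be shaping the pattern? It is only eight residues long and has little tendency to assemble or target proteins by itself. It is also on every construct. If it drove inclusion formation, the diffuse truncation should form inclusions too, and if it blocked assembly with N, full-length P should fail. So the difference follows the deletion.

You could conclude that the deleted C-terminal region is required for P to form nuclear inclusion-like structures with N, while the deleted N-terminal region is dispensable. The portion retained in the N-terminal truncation is therefore enough to do this with N, without other viral proteins, and your single transfections will show whether both partners are needed. Whether the C-terminal region supports N binding, P oligomerization or folding is the natural next question.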